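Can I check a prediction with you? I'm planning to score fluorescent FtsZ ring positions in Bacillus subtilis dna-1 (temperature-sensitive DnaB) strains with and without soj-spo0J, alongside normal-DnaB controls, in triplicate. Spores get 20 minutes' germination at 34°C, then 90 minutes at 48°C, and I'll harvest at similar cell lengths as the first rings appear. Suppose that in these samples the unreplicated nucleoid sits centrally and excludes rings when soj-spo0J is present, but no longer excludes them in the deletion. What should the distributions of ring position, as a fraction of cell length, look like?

The first thing I notice is that these are the first rings after germination, in cells with no previous division behind them. Could that unusual state dictate where the rings go? It would have to override normal site selection, or mimic the effect of the deletion. But outgrowing spores ordinarily place their first ring accurately at midcell, all your strains share the same history, and your normal-DnaB controls will show the baseline at 48°C. Matching cell lengths also keeps the available space comparable. So starting from spores doesn't change my prediction, and it gives you the single unreplicated chromosome you need.

With normal DnaB, I'd expect a narrow peak at 0.5, with or without soj-spo0J, though perhaps with a little more scatter in the deletion. Replication and segregation relieve occlusion at the centre, while Min discourages assembly near the poles.

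In dna-1 with soj-spo0J intact, the nucleoid occupies and protects the centre, so most rings should form beside it. Measured from a randomly chosen pole, that gives two broad peaks with a trough at 0.5. As a rough guess, they would lie around 0.3 to 0.4 and 0.6 to 0.7, depending on how much of the cell the nucleoid fills. If you measure from the nearer pole, they fold into one off-centre peak.

In the dna-1 deletion strain, your supposition removes that central barrier. Min still disfavours the poles, so I'd expect the rings to gather around 0.5 instead of spreading evenly along the cell, and those central rings would lie over unreplicated DNA. If exclusion is fully lost, the distribution should approach that of the controls, while any remaining exclusion would leave off-centre shoulders.

So you should see central peaks in both controls, an off-centre distribution in dna-1 alone, and a return towards midcell when dna-1 also lacks soj-spo0J.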